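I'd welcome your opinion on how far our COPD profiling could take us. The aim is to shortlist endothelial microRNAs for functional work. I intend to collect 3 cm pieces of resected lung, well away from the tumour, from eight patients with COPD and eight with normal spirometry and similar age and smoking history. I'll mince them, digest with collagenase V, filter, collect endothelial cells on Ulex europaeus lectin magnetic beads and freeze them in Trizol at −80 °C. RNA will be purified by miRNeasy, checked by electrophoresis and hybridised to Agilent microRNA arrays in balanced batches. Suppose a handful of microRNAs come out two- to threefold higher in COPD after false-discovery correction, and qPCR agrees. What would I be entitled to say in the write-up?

If this shortlist later proved wrong despite good RNA, balanced arrays and matching qPCR, I would look back at the bead capture, because none of those checks identifies the cells supplying the RNA.

Could the isolates be no richer in endothelium than whole lung? That would require the selection to fail almost completely. Ulex lectin binds fucosylated glycans on human endothelium strongly, it is an established way to isolate these cells, and lung has them in abundance. With washed beads, substantial enrichment is much more likely.

Limited carry-over is more credible, since Ulex also binds some epithelial cells and red cells. For a microRNA well expressed in endothelium, a small contaminating population would struggle to produce a two- to threefold rise. It could do so for one largely confined to the contaminant, but such hits tend to be recognisable, such as the miR-200 family, miR-451a or myeloid miR-223. Running PECAM1, CDH5, EPCAM and PTPRC qPCR on leftover RNA would document comparable enrichment.

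You would be entitled to say that these microRNAs are two- to threefold higher in endothelial-enriched lung isolates from patients with COPD than in those from resection controls of similar age and smoking history, with technical confirmation by qPCR. That is a sound shortlist for functional work, with any obvious non-endothelial hits set aside. Whether they contribute to COPD or follow from it is for those experiments to address.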